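Dear student,

Mouse TMC1 has seven lysines outside the cell, yet the biotin reagent that tags surface proteins through their lysines labels it poorly. They are probably pressed against the membrane or tied up in a salt bridge, so a protein that has reached the surface seems not to have. Any label counts only what it can reach. Now to your question.

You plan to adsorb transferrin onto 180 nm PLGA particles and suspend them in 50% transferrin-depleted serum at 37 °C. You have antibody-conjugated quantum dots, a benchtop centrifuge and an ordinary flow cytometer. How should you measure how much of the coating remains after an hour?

You too would infer amount from binding, on a surface with close neighbours. Whatever they cover goes uncounted. Your epitopes correspond to the lysines, and serum proteins to the membrane, so an intact coat could seem shed. Your cover, however, may wash off.

On polystyrene and silica, labelling in 50% serum gives only 5–20% of the buffer signal, even with free target depleted and epitopes retained, probably because loosely associated proteins screen them. For PLGA this is a suspicion to test.

Concentrate the particles until side scatter clears a probe-only blank, so that each event contains many, and hold that concentration. Compare titration plateaus in buffer and serum. Label one aliquot in buffer, wash it and read it in serum, where undiminished signal would exclude optical interference. For retention itself, expose particles to serum, wash them and label in buffer. If the signal stays low, look for protein exchange on a gel.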